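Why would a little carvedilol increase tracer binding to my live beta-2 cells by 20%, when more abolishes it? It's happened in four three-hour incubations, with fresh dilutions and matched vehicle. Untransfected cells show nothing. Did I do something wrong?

Probably not. Four repeats with those controls suggest a real effect, and my best bet is that three hours with a little carvedilol leaves more receptor available to the tracer, before competition takes over at higher concentrations. I'd consider these causes, in order:

1. Receptor trafficking is changing. Low concentrations of the inverse agonist ICI118,551 can raise the beta-2 tracer signal even at room temperature, and incubating on ice prevents this. Extra receptor reaching the surface is a plausible but unproven explanation, and carvedilol may act similarly or stabilise receptors. If your tracer is an agonist, it may also reduce tracer-driven receptor loss. Don't rely on blocking endocytosis with dominant-negative dynamin, since receptors can still arrive at the surface.
2. Plate position or dispensing order is biasing the controls. This would repeat faithfully if you always use the same layout, so scatter tracer-only wells across the plate and fill everything from one mix.
3. Carvedilol bound to one receptor is increasing tracer affinity at a partner receptor. Such cooperativity can give a bump at low tracer occupancy, but I'd want the other two excluded first. It should fade as the tracer approaches saturation.

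To separate these, run two scrambled plates, one at your usual temperature and one on ice, reading promptly to limit warming. Use closely spaced concentrations around the bump, and extend at least 100-fold below it, where a real effect should return to 100%. If scrambling removes the bump, it was the layout. If only the warmer plate shows it, a cellular response such as trafficking is likely. If it persists on ice, try membranes, or lightly fixed cells if they still bind tracer. If it survives there, test cooperativity by comparing tracer at about 0.2 and 5 times its Kd.

You can confirm a surface increase with an antibody against an extracellular tag or epitope after 30 minutes and three hours of carvedilol. That is more reliable than washing and adding tracer, because carvedilol is sticky and dissociates slowly.

If you just need a Ki, use ice if it removes the bump, or membranes, with a tracer Kd measured under the same conditions. Keep the long incubation, since shortening it can make carvedilol look weaker. Cold slows binding, so check that incubating longer leaves the IC50 unchanged. Keep the raised points when reporting your original curves, and call those IC50 values apparent.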